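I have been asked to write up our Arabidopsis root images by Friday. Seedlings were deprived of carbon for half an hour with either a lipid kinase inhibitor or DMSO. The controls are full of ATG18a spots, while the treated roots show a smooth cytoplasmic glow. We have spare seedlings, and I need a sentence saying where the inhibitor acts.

Spots arise only where enough molecules crowd together, so my smooth glow could hide just as much membrane-bound ATG18a, or more, scattered thinly. Writing "recruitment fails" could place the block too early.

I will repeat the treatment exactly, pellet membranes without detergent, and blot ATG18a and ATG5, dividing each by PIP2;7 and comparing with DMSO. Separately, I will measure ATG8–PE on a urea gel. Pellet losses with steady totals would support impaired recruitment or retention. Retained proteins with less ATG8–PE would suggest a block after binding, at or before lipidation.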